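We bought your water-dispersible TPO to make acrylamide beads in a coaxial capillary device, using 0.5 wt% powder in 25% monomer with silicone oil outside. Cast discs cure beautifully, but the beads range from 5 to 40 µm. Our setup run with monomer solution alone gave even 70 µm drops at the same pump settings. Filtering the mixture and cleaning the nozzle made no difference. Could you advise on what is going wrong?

The likeliest cause is the surfactant that makes the TPO powder dispersible. The powder is mostly dispersing agents, so 0.5 wt% can lower the interfacial tension enough to turn dripping into jetting or tip streaming. Surfactant passes through filters and wouldn't stop a disc curing.

To check, run monomer with and without powder, lamp off, and watch the tip. A thread or pointed cone appearing only with powder supports this, and a pendant drop comparison in your oil would confirm it. I would then try the following:

1. Cut the powder sharply, since even 0.1 wt% can cause jetting. Try 0.01 and 0.001 wt% from a dilute stock, and keep the lowest that cures. Stay at 25% monomer, purge the liquids with nitrogen, and allow about 20 minutes of UV in the outlet tubing. Check the cure on beads, since oxygen in silicone oil inhibits them far more than discs, and you may need more powder.
2. If it still jets, cut the oil flow to a third or less, lowering the aqueous flow too, until single drops form at the tip. If they are too large, use a finer tip.
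3. If you can't get both even drops and a full cure, switch to 0.2 to 0.5 wt% LAP. It is surfactant-free, works at 365 or 405 nm, and should bring you back near 70 µm.

If the drops are even with the lamp off, stray light is instead gelling monomer at the tip. Cover the syringe and device with foil and cure farther downstream.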